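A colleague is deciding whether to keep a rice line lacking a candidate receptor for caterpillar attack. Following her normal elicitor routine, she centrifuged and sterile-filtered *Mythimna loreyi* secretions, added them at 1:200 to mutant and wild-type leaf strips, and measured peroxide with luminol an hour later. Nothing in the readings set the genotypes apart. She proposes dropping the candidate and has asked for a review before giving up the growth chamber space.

Keep the line, because this assay may have been unable to show a burst in either genotype. Crude secretions from this insect suppress luminol chemiluminescence even at 1:500, so a responsive wild type and an unresponsive mutant could look identical. The inhibitor appears to be small, which makes centrifugation, filtration and heating unlikely remedies. Diluting further would also reduce the stimulus. Repeat the work with dialyzed material.

1. Collect regurgitant from late-instar larvae fed rice for at least three days, and save a little crude material.
2. Clear the rest at 14,000 × g for 10 minutes at 4°C and note its volume.
3. Dialyze it, unheated, across a 3.5 kDa cut-off membrane. This is the essential change. Use plenty of cold water overnight, replacing it several times.
4. Recover the liquid inside, measure its volume, and store aliquots at −80°C. The spin, dialysis schedule and storage conditions are adjustable defaults.
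5. Without tissue, prepare water, crude secretions and dialyzed secretions at working strength, each with and without 2 µM H2O2. Read after five minutes. Recovery is (spiked sample − unspiked sample) / (spiked water − unspiked water). If the dialyzed material falls well short of one, dialyze further and make the standards in that preparation.
6. Dose rested strips at 1:100, adding (assay volume / 100) × (recovered volume / starting volume) to allow for swelling. Include water controls for both genotypes.
7. Read before treatment and at about one, three and five hours. Convert to H2O2 with a standard curve and subtract each starting value.

Confirm that the wild type responds before judging the mutant. Even if both respond equally, the finding applies only to the high-molecular-weight fraction. Dialysis can remove fatty acid conjugates and short peptides, so a receptor for a small elicitor would remain possible.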